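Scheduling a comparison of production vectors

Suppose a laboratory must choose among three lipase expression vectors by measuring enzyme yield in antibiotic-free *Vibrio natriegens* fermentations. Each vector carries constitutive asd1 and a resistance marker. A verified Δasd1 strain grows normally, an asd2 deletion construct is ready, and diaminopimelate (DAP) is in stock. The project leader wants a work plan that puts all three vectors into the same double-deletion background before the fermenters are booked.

Most planners would first bank an empty double mutant on DAP and then transform it three ways. Expect that bank never to materialize. External DAP seems not to sustain *V. natriegens* once synthesis is abolished, perhaps for lack of uptake. The healthy single mutant still makes its own.

Build the common parent around a curable helper instead. Introduce the helper, expressing asd1 constitutively, while asd2 is still intact. It must lack the deletion arms and any guide target, and be compatible with the editing and lipase plasmids. Delete asd2 on salt-supplemented medium under selection, verify both loci by flanking PCR and sequencing, and remove the editing plasmid. Bank this strain.

Transform each lipase vector into it, and cure the helper only afterwards. Confirm that the helper is gone, since it would let cells lose the lipase vector unpunished. Then compare yield and retention without antibiotics over full-length runs.

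Support for this route is indirect, so include an empty-vector edit on DAP as a check, and book the fermenters once the parent is verified.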